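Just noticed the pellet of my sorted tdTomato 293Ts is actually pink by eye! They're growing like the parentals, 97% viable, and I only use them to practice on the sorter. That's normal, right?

Yes, that's completely normal. tdTomato absorbs green light strongly, and 293Ts make so much of it that a pellet often looks pink in room light, especially after you've sorted for positives. With parental growth and 97% viability, there's nothing to fix.

Cells this bright can go off scale on the sorter, so lower the detector voltage if they pile up at the top of the axis. For more useful practice, mix them roughly 1:10 with parentals, sort the red cells back out and rerun a little to check your purity.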